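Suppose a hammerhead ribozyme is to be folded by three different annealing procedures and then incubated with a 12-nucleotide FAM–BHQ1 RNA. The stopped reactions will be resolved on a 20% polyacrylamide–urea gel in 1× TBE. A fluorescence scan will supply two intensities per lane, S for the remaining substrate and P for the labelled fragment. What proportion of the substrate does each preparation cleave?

First measure how much brighter the fragment is than the substrate in the gel itself. Load equal amounts from a reaction sampled between time zero and its plateau, alongside controls with inactive enzyme and without enzyme to identify the bands. Scan without staining and subtract background. The ratio f is the last P divided by the first S. When the reaction stops short of completion, divide by the decrease in S instead. For every sample:

Fraction cleaved = P/(P + f × S).

Although the substrate carries a quencher, its band can have over half the brightness of an equal amount of product. Treating it as strongly quenched can therefore cut the apparent cleavage by more than half. Using raw intensities errs more modestly in the opposite direction.

Is the correction certain to work? No. It is workable, but it relies on linear detection and has not been shown to outperform alternatives. The bright intact band is also established for only one probe and gel recipe. Verify that equally loaded lanes give nearly constant denominators, then compare the preparations using the corrected fractions.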